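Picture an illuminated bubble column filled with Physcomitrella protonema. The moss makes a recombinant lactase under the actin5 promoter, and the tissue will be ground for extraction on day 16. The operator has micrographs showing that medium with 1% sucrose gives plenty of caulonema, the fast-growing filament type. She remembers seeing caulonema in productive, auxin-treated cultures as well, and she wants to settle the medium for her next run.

Her natural inference is that more caulonema means more enzyme. But two treatments can induce the same cell type and push production in opposite directions. With this promoter, auxin can raise output, whereas 1% sucrose or glucose can wipe out most of it within two to three weeks. Glucose cannot even be relied on for extra growth in the light. And because the loss may be invisible at one week, an early assay can reassure her falsely.

She should fill the column with sugar-free Knop medium containing microelements and 1 g/L MES at pH 5.5. Then she should test the hormone itself, running at least three cultures with 10 µM 1-naphthaleneacetic acid, initially added on day 3, and three without. She samples through day 16, multiplies enzyme per gram of fresh weight by harvested fresh weight, and picks the best condition and day. In a reactor, that day may come about a week sooner than she planned.

The evidence on sugar comes from a single line. To check hers, she needs a sugar-free control all the way to harvest.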